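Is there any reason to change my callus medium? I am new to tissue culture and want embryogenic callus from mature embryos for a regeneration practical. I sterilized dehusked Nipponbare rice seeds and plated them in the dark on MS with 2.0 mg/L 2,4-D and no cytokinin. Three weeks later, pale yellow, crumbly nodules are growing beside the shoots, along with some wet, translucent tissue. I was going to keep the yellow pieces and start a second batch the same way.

Your medium is fine, and the yellow nodules are the right pieces to keep.

There is material for which this plan goes badly. Mature embryos of the tree Catalpa bungei tend to give brown, dying callus on 2,4-D with little cytokinin. For those, you would use MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid (NAA), keep the green, compact callus, and take it through DKW medium and back to MS salts. But your seeds are rice, where 2,4-D is the established way to obtain embryogenic callus from the scutellum. Carry on as usual.

1. Plate the second batch on MS with 2.0 mg/L 2,4-D, 3% sucrose and 0.3% Phytagel at pH 5.8. Keep it dark at about 28°C.

2. After three to four weeks, separate the callus from the seed and shoot. Keep the dry, cream or yellow nodules, and discard watery or brown tissue.

3. Give the nodules about two weeks on fresh induction medium. Avoid maintaining them for months, because old callus regenerates less readily and accumulates genetic changes.

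4. Transfer them to regeneration medium without 2,4-D. MS with 2.0 mg/L kinetin and 0.5 mg/L NAA is a reasonable starting point. Provide 16 hours of light a day, and watch for green spots followed by shoots over the next month or so.

5. Root the shoots on hormone-free, half-strength MS. Pot them under a clear cover and lower the humidity gradually.

6. Record the fraction of seeds that give nodular callus and the fraction of those callus lines that give plants. Multiplying the two tells you the yield per seed, and therefore how many seeds the class needs.

Run a few of your present calli through regeneration before the practical, since getting plants is the real check on the tissue you selected.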